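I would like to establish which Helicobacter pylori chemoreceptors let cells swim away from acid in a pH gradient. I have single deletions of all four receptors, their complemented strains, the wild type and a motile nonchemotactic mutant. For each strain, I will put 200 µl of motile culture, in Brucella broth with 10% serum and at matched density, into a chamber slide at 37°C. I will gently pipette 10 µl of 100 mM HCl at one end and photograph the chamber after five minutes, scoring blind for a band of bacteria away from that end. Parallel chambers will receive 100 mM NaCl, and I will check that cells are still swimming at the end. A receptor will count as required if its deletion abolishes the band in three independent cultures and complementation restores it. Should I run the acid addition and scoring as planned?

Your acid would come to about 5 mM if fully mixed, but it starts at pH 1, so near the pipette it could immobilise cells or precipitate serum proteins. Either might leave a visible boundary. The nonchemotactic mutant should reveal a band formed that way, the salt chambers cover displacement by pipetting, and your motility check excludes general paralysis. A band that passes those tests is probably chemotactic.

Would it be a response to pH itself? You are giving a dense culture five minutes to alter a complex medium. Acid increases urea uptake and hydrolysis by H. pylori, and serum supplies urea, which is an attractant. Cells that are stressed or stopped at one end will also consume oxygen differently. Salt causes neither change, and the nonchemotactic mutant cannot follow any gradient, so neither control distinguishes acid sensing from movement along these secondary gradients. Deleting a receptor for one of those cues could abolish the band, and complementation would faithfully restore it.

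The scoring can also miss real acid sensors. Each deletion strain retains three receptors feeding the same signalling pathway. If two of them detect acid, losing either may only slow the escape, and both strains could have formed a band by the time you take your photograph. You could therefore credit a receptor that helps build the band while dismissing those that detect the acid. Three cultures would simply reproduce that mistake. I cannot tell from these facts whether it will happen, but your planned observation would not warn you.

I would change the addition and scoring. Deliver a small, steady flow of acid from a micropipette into a dilute suspension, film from the outset, and measure how quickly cells clear from around the tip, keeping your existing controls. Responses within seconds leave much less opportunity for metabolism to create other cues. Check with a pH indicator that the gradient is reproducible, and test combined deletions before declaring any receptor uninvolved. I am fairly confident that this will answer your question more reliably.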